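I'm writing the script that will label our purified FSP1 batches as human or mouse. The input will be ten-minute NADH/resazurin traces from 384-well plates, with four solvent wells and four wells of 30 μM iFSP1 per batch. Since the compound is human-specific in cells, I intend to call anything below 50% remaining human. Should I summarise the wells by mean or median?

Either summary feeds a cutoff that was inferred from cell behaviour. With purified enzymes, a yes-or-no species difference can become a difference in potency, and enough compound pushes both species below the line.

Your script would call good mouse batches human. In this assay, iFSP1 has IC50 values of about 13 μM for mouse and 0.33 μM for human, predicting 30% and 1% remaining at your dose. The mouse inhibition is unexplained.

Add wells at 2 μM, where about 86% and 14% should remain, and classify on those. Take the final dose and cutoffs from titrations of verified proteins in your own assay. For the 30 μM wells, at most 10% for human and 15–50% for mouse are unvalidated starting limits, so have the script treat them only as weak supporting evidence.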